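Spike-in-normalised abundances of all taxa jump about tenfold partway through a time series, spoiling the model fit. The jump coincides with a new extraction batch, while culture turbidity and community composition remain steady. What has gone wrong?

Most likely, the new batch received about a tenth of the intended spike-in. Every abundance is divided by the spike signal, so a shortfall inflates all taxa equally while leaving composition and turbidity unchanged.

There are three causes worth checking, likeliest first:

- Too little spike went in. Look for an extra 1:10 dilution, a different stock concentration, or a settled or degraded aliquot. Compare old and new working stocks by qPCR, and replace the new one if it is low.
- The calculation no longer matches the protocol. A changed sample volume, spike dose or unit can give an exact factor of ten. Check the spreadsheet against the bench notes and recalculate.
- Recovery changed. A new kit lot or bead-beating setting could recover the spike and community differently, especially with a free DNA spike. Restore the original protocol if so, although a lysis change this large would usually shift composition too.

Start with the records, and plot the spike's fraction of raw reads in extraction order. If that fraction is steady across the jump, the error is in the calculation. If it drops, run spike-specific and total 16S qPCR on a few extracts from each side. Less spike with steady 16S points to spike dosing or loss, whereas steady spike with more 16S points to greater sample input or recovery.

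To confirm, re-extract three or four saved samples from each side together, using one fresh spike aliquot. The step should disappear. If these show a consistent offset, use it to correct the affected batch and report the correction. They will also tell you which batch was right, since the earlier one could be at fault.

If the offset varies, re-extract the affected samples. With no material left, scale proportions by turbidity as a rough biomass measure, or fit a batch offset in the measurement model. For future runs, freeze single-use spike aliquots, randomise time points across batches and include the same reference pellet in each.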